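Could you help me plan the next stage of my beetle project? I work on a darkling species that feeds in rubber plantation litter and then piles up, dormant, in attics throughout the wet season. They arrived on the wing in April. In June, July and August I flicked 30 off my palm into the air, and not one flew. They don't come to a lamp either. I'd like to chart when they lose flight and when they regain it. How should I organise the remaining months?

Launching beetles by hand is the customary test, but dormant ones may ignore it even when they can fly perfectly well. They can ignore lamps too. Yours may never have lost flight, so settle that first.

Since they shelter from rain, make wetness their reason to go. Lay an earthen tile in the middle of a plastic tray and fill to halfway up the tile. Its top should be wet, with an unbroken moat preventing anyone from walking out. Add about 20 beetles picked at random and count those that fly, those that stay and those that end up in the water. Flick a separate group that day. A takeoff in either group demonstrates ability.

Time the first departures and allow a generous, fixed window thereafter. Repeat every month until after they wake, at the same hour and water level, reporting fliers out of the total.

Evidence for this technique is limited to one species. If nothing flies, try it on active adults and try another escape stimulus. Dissect before concluding that muscles have wasted.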